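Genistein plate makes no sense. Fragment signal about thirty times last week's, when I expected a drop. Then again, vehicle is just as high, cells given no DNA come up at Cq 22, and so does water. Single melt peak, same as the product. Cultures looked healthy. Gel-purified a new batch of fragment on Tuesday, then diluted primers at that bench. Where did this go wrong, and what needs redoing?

You most likely contaminated the primers with fragment on Tuesday. Gel purification leaves enormous copy numbers on pipettes and surfaces, and water at Cq 22 with the product's melt peak fits that carryover. The plate tells you nothing about genistein either way.

Discard those dilutions and any water or master mix opened there. Clean the bench, racks and pipette exteriors with fresh 10% bleach for ten minutes, then rinse, since ethanol won't destroy DNA. Set up elsewhere with filter tips and pipettes that have never handled fragment.

Before using any samples, run water controls with all fresh reagents, plus a few wells with a retained aliquot of the suspect primers. If only those come up, you have the source. If fresh dilutions also amplify, the stocks are probably contaminated, so I'd reorder now if you opened them at that bench.

Once blanks are negative, or at least beyond about Cq 35, rerun your existing extracts. If the no-DNA cells are clean, only the qPCR needed redoing. If they remain positive, fragment reached the samples, and you should repeat the uptake experiment with fresh extraction reagents and an extraction blank. Last week's results stand if their blanks were clean.

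Freeze the new primers in single-use aliquots, and add standards last, away from the setup area.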